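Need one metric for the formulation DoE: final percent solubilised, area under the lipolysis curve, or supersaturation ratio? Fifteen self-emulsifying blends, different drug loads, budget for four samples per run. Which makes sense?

Use area under the curve, specifically aqueous drug concentration against time rather than the NaOH titration curve. It captures both how much drug is solubilised and how long it stays there. Final percent favours low loads and misses the timing of precipitation, while supersaturation ratio needs solubility measured in each blank digest, and a high value can signal either good absorption or an imminent crash.

1. Sample after dispersion, just before adding enzyme, then at 10, 30 and 60 minutes. Use 5, 15 and 30 instead if these are fast-digesting medium-chain blends. Near saturation, these can briefly lose drug to a dense oil and precipitate, so skipping the 5 minute sample can overstate the area. The dip depends on drug and blend, so check its timing on your most heavily loaded, lipid-rich blend if you can.
2. Keep formulation mass and medium volume fixed, and calculate the trapezoidal area in absolute concentration. Include drug load as a factor, so the model can separate load from composition.
3. Inhibit lipase immediately and spin every sample warm on the same schedule.
4. Randomise run order and, if possible, run the centre blend three times to estimate noise.

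If the clinical dose is fixed and capsule fill can vary, add equal drug doses instead and compare areas on that basis. Final percent is enough for a simple screen of lasting precipitation at matched loads.

Save supersaturation ratio for your best three blends, ideally alongside a flux test, because drug held in micelles can raise the area without improving absorption.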